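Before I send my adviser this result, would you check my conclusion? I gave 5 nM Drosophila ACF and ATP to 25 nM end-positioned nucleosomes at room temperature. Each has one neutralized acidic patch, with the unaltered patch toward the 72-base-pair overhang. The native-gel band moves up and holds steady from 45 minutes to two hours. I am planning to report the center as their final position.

That plateau is probably temporary. ACF moves octamers toward the unaltered patch, but with less enzyme than nucleosome, continuing past the center can take overnight to days. Extend sampling to 4, 17, 48 and 90 hours, with a matching no-ATP control, and look for the band to descend. In parallel, use 100 nM ACF, starting at 15 seconds, to see the destination sooner. The timing evidence is qualitative, so trust a position only once late samples several-fold apart match each other and the excess-enzyme result. Until then, report direction alone.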